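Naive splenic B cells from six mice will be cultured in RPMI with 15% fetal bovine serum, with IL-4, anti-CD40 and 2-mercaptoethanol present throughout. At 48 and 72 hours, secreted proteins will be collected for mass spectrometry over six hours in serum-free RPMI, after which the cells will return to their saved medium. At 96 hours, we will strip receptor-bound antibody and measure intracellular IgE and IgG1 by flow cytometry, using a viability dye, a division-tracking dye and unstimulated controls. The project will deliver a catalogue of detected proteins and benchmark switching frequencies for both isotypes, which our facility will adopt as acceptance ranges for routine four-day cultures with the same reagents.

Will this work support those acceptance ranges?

The acceptance ranges are meant for routine four-day cultures, yet the cells setting them will spend two six-hour periods without serum. Can I treat those collections as passive sampling? At 48 and 72 hours, activated B cells are growing, entering rapid divisions and expressing AID, the enzyme that initiates switching. Going from 15% serum to none removes lipids, transferrin, albumin and growth factors. IL-4, anti-CD40 and mercaptoethanol support survival, but do not replace those components, and growth signalling and stress responses can change well within six hours.

Would returning the saved medium undo that? It restores the surroundings, but cannot restore lost divisions or dead cells, or reverse recombination. Twelve hours is a quarter of the final two days, when most switching occurs, and roughly one cell cycle. Switching rises with division number, and IgE generally needs more divisions than IgG1, so a delay could affect them unequally. Serum also supplies retinoids and TGF-beta, which can restrain IgE switching, so withdrawal might even raise IgE. I cannot confidently predict the direction, and the extra washes add another disturbance.

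Would the controls reveal this? The dyes report survival and division, but every stimulated culture has the same interruptions, leaving no routine culture for comparison. Unstimulated cells only establish background. Six mice could therefore give a tight range around the wrong value.

Could the IgE measurement itself mislead? Secreted IgE binds CD23 on unswitched cells, but stripping followed by intracellular staining addresses that, and the viability dye excludes sticky dead cells. I see no problem there, and the protein catalogue can stand as a list of what was detected during serum-free collection.

As designed, the work will not support the acceptance ranges, because I think there is a substantial risk that collection changes the switching frequencies. Split each mouse's cells at the outset, use one portion for mass spectrometry, and derive the ranges from the other, kept in complete medium for the full 96 hours.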